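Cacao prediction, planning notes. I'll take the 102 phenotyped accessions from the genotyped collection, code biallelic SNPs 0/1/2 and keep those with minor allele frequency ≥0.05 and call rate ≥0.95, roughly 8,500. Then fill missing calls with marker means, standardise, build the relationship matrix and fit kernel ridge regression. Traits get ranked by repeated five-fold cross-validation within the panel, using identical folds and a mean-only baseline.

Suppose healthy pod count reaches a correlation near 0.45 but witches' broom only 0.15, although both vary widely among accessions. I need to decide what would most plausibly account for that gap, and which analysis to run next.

I'll work through what each step does besides its intended job. Mean filling pulls an accession towards the panel centre, which could blur relationships. But at most 5% of calls per marker are filled, and probably far fewer on average. Thousands of observed markers still define the matrix, and both traits use the same one. Opening a gap of 0.3 would take heavy missingness concentrated in the accessions informative for broom, so I dismiss that.

The frequency filter removes rare alleles, dosage coding with a linear kernel ignores dominance, and standardising with ridge shrinkage spreads effects across markers. Together they favour traits that follow broad ancestry, as do random folds that leave relatives in training. Pod count could benefit while a rare resistance allele is missed. This could contribute appreciably, although nothing here specifically points to such an allele.

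Finally, reducing each accession to one phenotype folds environmental variation into the target. Broom counts depend on local inoculum, flushing time, canopy size and pruning, so they can vary widely with little inherited difference. Predictive correlation is roughly genetic accuracy times the square root of heritability. As an illustration, heritability of 0.5 with accuracy of 0.65 gives about 0.45, while 0.15 with 0.4 gives about 0.15. Lower heritability also lowers accuracy, so it could readily cover the gap, which is itself uncertain by roughly 0.13 as a standard error.

My likeliest explanation is that less of the witches' broom variation is additive genetic variation captured by these relationships. Next I'd estimate each trait's genomic heritability, with intervals, by REML using the same matrix, adding field effects and repeatability if individual tree or harvest records exist. Low broom repeatability would call for better phenotyping, whereas good repeatability with low genomic heritability would suggest missed genetic effects or persistent site differences. I'd keep the imputation and provisionally rank healthy pods higher within this panel.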